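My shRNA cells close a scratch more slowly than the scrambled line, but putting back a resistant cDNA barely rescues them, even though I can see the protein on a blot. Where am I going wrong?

You may be doing nothing wrong. When a resistant cDNA is expressed but fails to rescue, the likeliest explanation is that much of the phenotype is an off-target effect of the hairpin. The quickest test is to try two independent hairpins or siRNAs, plus parental cells and a second negative control. If equal knockdown leaves closure normal, stop troubleshooting the rescue. If parental cells close as slowly as your knockdown, the scrambled line is the odd one out.

If independent reagents reproduce the defect, look next at expression. A blot can show a strong band when only a minority of cells express the protein, and too much of a migration regulator can be as disruptive as too little. Use immunofluorescence to check the proportion of positive cells and the localization, then sort for near-endogenous levels or titrate an inducible construct. Put the cDNA into scrambled cells too, with empty vector in both lines. If it slows the scrambled cells, overexpression could be hiding your rescue.

The protein could also be present but inactive. Sequence the insert, confirm that it is the isoform your cells express, and remove any tag or move it to the other end. If these are clones or long-passaged lines, rebuild them as fresh pools, ideally introducing the cDNA before the hairpin so that the cells never adapt to losing the protein.

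Check growth alongside this, since a mildly toxic hairpin or an extra round of selection can slow closure without affecting migration. Start with equally confluent monolayers, leave out selection antibiotics during the assay, and image the same positions over 12 to 24 hours. Limit division with 0.5 to 1% serum, or a two-hour pretreatment with about 10 µg/mL mitomycin C if your cells tolerate it.

Should the hairpins disagree, use CRISPRi or a pooled knockout with two guides. Normal closure after convincing loss of the protein would be a good reason to drop the original hairpin.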